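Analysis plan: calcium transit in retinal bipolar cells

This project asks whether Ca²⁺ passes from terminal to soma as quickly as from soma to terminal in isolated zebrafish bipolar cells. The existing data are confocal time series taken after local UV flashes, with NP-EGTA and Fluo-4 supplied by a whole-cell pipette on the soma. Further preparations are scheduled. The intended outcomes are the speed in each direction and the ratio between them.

Primary estimates will come from new, unpatched cells loaded with NP-EGTA AM and Fluo-4 AM. The existing series will be analysed separately, because a pipette removes endogenous buffers and renews the chelating cage, which may retard spread and bias the ratio. We accept unknown intracellular concentrations to avoid this. Since the concern is extrapolated from sparse hair cell evidence, we will check whether the two preparations disagree.

Loading will start from 20 µM of each ester with 250 µM sulfinpyrazone for 40 minutes, in medium and at a temperature suited to fish cells, and will be reduced if health suffers. Flashes will be about 5 µm across, increasing from 5 ms only until the distant end responds.

We will calculate (F − F₀)/F₀ pixelwise, where F₀ is mean preflash fluorescence, and define speed as the fitted slope of axial distance on half-rise time. Directions will be contrasted within batches at similar amplitudes. Plateaus that lengthen with amplitude will prompt weaker flashes, and delayed peaks away from the spot will be flagged as possible store release.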